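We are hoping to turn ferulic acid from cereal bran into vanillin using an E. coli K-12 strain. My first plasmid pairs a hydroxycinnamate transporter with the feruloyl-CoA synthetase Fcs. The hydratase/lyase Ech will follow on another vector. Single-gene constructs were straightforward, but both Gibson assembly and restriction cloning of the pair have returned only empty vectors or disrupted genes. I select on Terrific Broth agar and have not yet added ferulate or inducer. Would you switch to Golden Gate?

I would change what the plasmid carries, by putting ech beside the other two genes. A new assembly method will not help if cells receiving the correct product cannot grow.

Your promoter probably leaks, and a broth rich in yeast extract may contain acids that Fcs accepts. With no outlet for the resulting thioesters, even a trickle could tie up the small cellular supply of CoA. This is an extrapolation from qualitative experience with benzoate, where the mechanism is itself unconfirmed, so treat it as a working explanation for ferulate.

1. Go through all your maps, including temporary constructs, and flag any that combine import and activation with nothing to free CoA. Treat undefined broth ingredients as potential substrates.

2. Use Ech as the outlet. It converts feruloyl-CoA to vanillin and acetyl-CoA, which the host readily recycles, and it needs only water. Low activity may be enough, since the incoming flux during cloning should be tiny.

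3. Add ech to your verified fcs plasmid and bring in the transporter last, or join all three at once. This order matters most. You can probably leave the other copy of ech on your second vector.

4. Screen an ordinary batch of colonies, expecting better odds despite the longer insert. Stop sequencing candidates from the old design. Stronger repression or defined medium might help, but neither is an established fix. You can test the explanation by recovering the old assembly on defined and rich media side by side.

5. Verify function, because a dead transporter or synthetase could also rescue growth. Measure feruloyl-CoA formation in lysates, allowing for its removal by Ech. Then grow your clone and a matched strain without the transporter at several ferulate concentrations, both induced and uninduced. Extra sensitivity in your clone would support uptake, and seeing it without induction would point to leaky expression.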